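When unlike candidates are tested under one condition, the result partly measures how well that condition happens to suit each. Cell reprogramming offers an example. Human glial progenitors yield few dopamine neurons in the medium and chemical cocktail used for fibroblasts, and so seem poor starting material. In a different medium without the cocktail they do far better, possibly because they are already closer to neurons. An inherited recipe can thus make capable material appear incapable.

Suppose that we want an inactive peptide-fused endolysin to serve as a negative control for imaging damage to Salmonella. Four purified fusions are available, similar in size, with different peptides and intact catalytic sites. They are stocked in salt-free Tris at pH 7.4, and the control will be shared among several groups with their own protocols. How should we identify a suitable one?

The stock buffer is the convenient place to test all four, but it corresponds to the fibroblast recipe, and any fusion it suits badly corresponds to the glia. By selecting for failure there, we might distribute a "negative control" that kills in someone else's experiment.

The analogy cannot tell us which conditions matter. That comes from limited experience with fusions themselves: one that appears inert by viable count in salt-free Tris at pH 7.4 can kill in HEPES at 7.4, or over several hours in Tris at 8.0. The mechanism is unknown.

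We therefore expose about a million CFU/mL to each fusion in both buffers, at 20 mM and at both pH values. We plate neutralized samples at intervals through 12 hours at 37°C, beside matched storage-buffer controls. We choose a fusion that stays negative everywhere, list the conditions tested, and have each group verify it in its own imaging solution.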